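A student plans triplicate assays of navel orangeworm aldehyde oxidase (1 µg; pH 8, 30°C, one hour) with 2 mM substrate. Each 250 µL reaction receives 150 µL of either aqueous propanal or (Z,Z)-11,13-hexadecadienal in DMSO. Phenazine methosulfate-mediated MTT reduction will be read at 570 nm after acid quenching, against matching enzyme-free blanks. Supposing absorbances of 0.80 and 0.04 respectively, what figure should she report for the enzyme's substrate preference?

In this assay, electrons from aldehyde oxidation pass through phenazine methosulfate to MTT, producing a formazan that absorbs at 570 nm. The colour reflects turnover, so it can compare substrates provided that the enzyme is equally functional in both reactions.

Could the DMSO upset that condition? At around 1% it would often be tolerated, but 150 µL in 250 µL is 60% DMSO by volume, and only the hexadecadienal reaction contains it. That much solvent strongly inhibits or unfolds most soluble enzymes, which would push the result in exactly the direction seen. Enzyme-free blanks correct for background colour but cannot reveal lost enzyme activity, and triplicates simply repeat the bias.

She should therefore report no figure for substrate preference from these data. The ratio 0.80/0.04 suggests a 20-fold preference for propanal, but the low reading could arise even if the pheromone were an excellent substrate.

She should repeat the assay with the pheromone added from a concentrated stock, giving both substrates the same final DMSO concentration of roughly 1–2%, and lowering both substrate concentrations if solubility requires it. Testing propanal with and without that amount of DMSO will show whether the enzyme tolerates it. Initial rates over a range of soluble concentrations will then allow her to compare Vmax/Km, the appropriate measure of preference.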